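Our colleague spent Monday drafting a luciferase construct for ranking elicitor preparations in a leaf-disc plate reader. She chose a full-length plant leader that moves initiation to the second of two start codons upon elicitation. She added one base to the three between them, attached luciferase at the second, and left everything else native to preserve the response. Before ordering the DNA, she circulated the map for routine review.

The frame is right, but expect light in the mock wells. The added base diverts only ribosomes that initiate at the first start. Those that scan past it still make luciferase, and that background can obscure weak preparations.

She should make two further changes together, since neither is likely to suffice alone. The first start needs a strong Kozak context, rich in adenine with a purine at −3, and the gap needs about 15 more nucleotides, such as five histidine codons. That brings it to 19. Her caution about native sequence is understandable, but induction can tolerate both a stronger first start and removal of the gene's downstream coding region.

She should keep the full leader and check for accidental starts or a decoy-frame stop ahead of luciferase. Because this design has support from only one leader, her first plate should compare it with her draft and each single change, under mock and elicitor treatment, alongside in-frame controls. A transcript measurement will show whether any rise is translational.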